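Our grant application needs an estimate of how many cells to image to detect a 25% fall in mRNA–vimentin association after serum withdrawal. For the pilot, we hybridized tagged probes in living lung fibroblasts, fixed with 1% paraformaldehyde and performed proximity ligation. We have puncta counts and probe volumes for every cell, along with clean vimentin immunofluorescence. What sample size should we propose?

Repeat the pilot with cold methanol (10 minutes) and then acetone (2 minutes) before calculating. Live hybridization frees you to fix for the protein.

Mean puncta per cell equal labeled contacts C times detection efficiency e. Across n cells, relative counting error is roughly 1/√(nCe), so poor detection demands more cells. For vimentin, methanol–acetone gives more signal than 1% paraformaldehyde, even in cytoskeletal buffer, without measurably reducing probe signal.

Immunofluorescence can conceal this gain, and its size is uncertain. Compare both fixations by specific puncta per probe volume, then calculate sample size from the winner's mean and cell-to-cell variance.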